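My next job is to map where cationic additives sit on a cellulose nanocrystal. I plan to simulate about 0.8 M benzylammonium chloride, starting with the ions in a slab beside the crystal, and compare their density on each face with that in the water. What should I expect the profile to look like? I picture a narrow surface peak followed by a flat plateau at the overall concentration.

I can't count on that plateau. Charge fails to ensure mixing for roughly molar protonated isoindoline layered around proteins in GAFF2/TIP3P, and my additive might behave similarly. I'll first run it randomly dispersed with chloride, without cellulose, for about 20 ns and track clustering. Should it stay mixed, I'll simply replace the slab with a dispersed start. Should clusters endure, I'll try a neutral ring-centre dummy repelling only its counterparts (Rmin = 12 Å, ε = 0.0001 kcal/mol), rerunning with everything else fixed. I'll compare faces once the water around the crystal shows an even distribution.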